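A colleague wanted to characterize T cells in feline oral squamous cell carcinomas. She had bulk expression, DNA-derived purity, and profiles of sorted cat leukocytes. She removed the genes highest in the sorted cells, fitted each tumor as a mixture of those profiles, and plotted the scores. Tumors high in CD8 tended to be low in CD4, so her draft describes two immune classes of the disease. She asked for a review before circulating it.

The two classes may have been created by the fit. With squared error on a linear scale, one residual ten times the usual size counts as much as a hundred ordinary ones. CD4 and CD8 references are similar, so an extreme gene can shift their common signal to whichever matches it slightly better. Her filter examined only sorted cells and would miss genes that become extreme in carcinomas.

I recommend the following rerun, in which steps 6 and 7 matter most.

1. Retain immune signature genes that decline with purity (r ≤ -0.2, P ≤ 0.05).
2. Batch-correct tumors and references jointly. Take median profiles from at least ten samples per cell type, and keep just one of any types correlating at 0.9 or more.
3. Exclude every signature gene in the top 1% of any reference.
4. For each tumor, minimize Σ_g (Y_g − Σ_c f_c X_gc)² subject to f_c ≥ 0. Here Y_g is tumor expression of gene g, X_gc is its expression in cell type c, and f_c is abundance.
5. Correlate CD4 with CD8 across cats, flagging Pearson r ≤ -0.3.
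6. If flagged, note each tumor's single highest remaining signature gene. Strike the union of these from all tumors and the reference, then fit again.
7. Repeat steps 5 and 6 until r exceeds -0.3, and redraw the figure from the new estimates.

The draft should list the discarded genes and the correlations before and after. She should confirm that losses were small and that markers separating the subsets remain. If they are used up, or the anticorrelation will not lift, she should present combined T cells.

The final correlation follows from a heuristic stopping rule and is no biological finding. This correction has not been shown to improve agreement with cell counts, so CD4 and CD8 staining is the best check. If staining confirms the inverse relationship, she should keep it.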